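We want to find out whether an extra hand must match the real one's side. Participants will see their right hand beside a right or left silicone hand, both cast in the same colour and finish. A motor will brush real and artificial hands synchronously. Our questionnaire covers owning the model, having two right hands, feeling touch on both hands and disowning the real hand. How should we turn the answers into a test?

Most people would ask whether one model looks more realistic, but your matched casts take care of that. The harder matter is that several questions sit under one heading without necessarily measuring one response. Whenever a group includes members that ignore the manipulation, its average understates what happens to the rest.

Yeast researchers meet this with a list of RNAs supposed to build up when a degrading enzyme is missing. Some entries hardly do, possibly because they are misclassified, so each needs checking before an average can describe the class.

Your doubtful entry is touch on both hands. It can remain about as strong with a left model even while ownership declines. The evidence is slim enough that a small touch effect remains possible, but a combined score risks telling you that side makes no difference.

Score the four experiences separately, and declare ownership primary before collecting data. Compare right and left models with a paired t-test, making sure one item is side-neutral, because anyone could reject "two right hands" just by looking. Allow at least 25 participants for a standardised paired effect around 0.6, refining that with a pilot. Keep doubled touch secondary, and if it stays high with the left model, do not take that as ownership or as a failed control.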